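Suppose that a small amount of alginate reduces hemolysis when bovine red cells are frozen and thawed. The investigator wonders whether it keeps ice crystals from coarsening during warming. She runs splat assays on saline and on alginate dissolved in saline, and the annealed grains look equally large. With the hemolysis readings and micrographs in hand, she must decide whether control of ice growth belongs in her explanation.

These micrographs describe alginate alone. An additive that is inactive in saline can still inhibit recrystallization when cells are present, so the decision requires testing the complete mixture.

Prepare saline, alginate in saline, washed cells in saline, and alginate plus washed cells. Use the protective alginate concentration and match the hematocrit of the two suspensions. Include the density actually frozen and a series around it. The cells-only sample reveals whether cells simply obstruct ice growth.

Drop 6 μL from about 1.5 m onto a slide at −78 °C, then anneal at −8 °C for 20 minutes. Under polarized light, average the sizes of the ten largest crystals per field to obtain G, using at least three independent replicates.

Calculate G(alginate + cells)/G(cells). If it lies clearly below both one and G(alginate)/G(saline), report cell-dependent inhibition that may contribute to protection. If the mixture is also inactive at working density, the case against the mechanism is much stronger. Evidence for this effect is narrow, so alginate may not show it, and smaller grains would not prove why the cells survive.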